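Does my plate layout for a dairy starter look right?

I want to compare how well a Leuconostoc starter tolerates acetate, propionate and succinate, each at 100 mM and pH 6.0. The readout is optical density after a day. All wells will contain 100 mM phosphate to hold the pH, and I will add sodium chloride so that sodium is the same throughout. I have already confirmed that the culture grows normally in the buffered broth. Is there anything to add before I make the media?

Yes, add wells that test each acid with less phosphate and with none. A buffer that does no harm alone can make an acid far more inhibitory, or turn a mild benefit into inhibition. Your check contained no acid, so it could not reveal this.

1. Prepare all three acids and an acid-free control at 0, 10 and 50 mM added phosphate, plus 100 mM if you still might use it. Run three independent cultures, with uninoculated blanks for each medium.

2. Adjust the finished media to pH 6.0. Recheck after sterilization and any gas equilibration, and once more after growth.

3. Work out ionic strength, I = ½Σcz², from each ion's molarity c and charge z, counting counterions and titrant. Get the proportions of charged forms from base/acid = 10^(pH − pKa). Your acetate or propionate adds about 0.10 M, succinate 0.25 M and 100 mM phosphate 0.13 M. Because charge is squared, matching sodium leaves these media unequal.

4. Drop the salt top-up, which could itself deepen inhibition. Make separate sodium chloride controls at each acid's ionic strength. If phosphate changes an acid's effect, also try that acid with salt replacing phosphate at equal ionic strength.

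5. Subtract blanks and divide each reading by the acid-free reading at the same phosphate level. A ratio that shifts across levels suggests an interaction. Test it by fitting OD ~ acid + buffer + acid:buffer. Model ionic strength separately, since those factors largely fix it.

6. Keep the weakest buffer that holds pH within about 0.2–0.3 units, and check that neighboring levels agree. Your starter makes acid, so try less sugar or earlier readings before more phosphate. If levels disagree, report each with its final pH, since drift could be responsible.

The evidence for this interaction is narrow, and ionic strength is only a possible cause. Let your own plate decide whether even 50 mM is acceptable.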